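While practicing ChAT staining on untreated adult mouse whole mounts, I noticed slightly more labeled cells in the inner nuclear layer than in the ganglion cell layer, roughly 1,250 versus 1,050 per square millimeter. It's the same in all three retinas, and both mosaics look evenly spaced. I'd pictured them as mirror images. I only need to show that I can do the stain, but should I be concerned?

There is no cause for concern, and your stain is working. Those densities are reasonable for adult mouse starburst amacrine cells, and a modest excess in the inner nuclear layer is a normal finding. Exact numbers vary with strain, retinal location and how much the tissue shrinks or stretches during mounting.

The mirror-image description refers to their shape and arrangement. OFF starbursts sit in the inner nuclear layer and ON starbursts in the ganglion cell layer, each sending dendrites into its own band of the inner plexiform layer. The two mosaics are spaced essentially independently, so the cells are not paired and their numbers need not match.

Even spacing and agreement across three retinas are good evidence that labeling is close to complete. Poor antibody penetration would tend to leave patchy gaps and affect the deeper, inner nuclear layer cells most.

To document the stain, I would save:

- A separate small projection of each cell layer from the same field, since projecting both together makes regular mosaics look disordered.
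- A side view of the stack showing the two ChAT bands, if you have confocal access. Steps of 0.5 to 1 micrometer are suitable.
- Your counts, antibody lot and dilution, and fixation and incubation times, so that you can repeat the result.

Add scale bars and keep the protocol as it is. You don't need any more practice retinas.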